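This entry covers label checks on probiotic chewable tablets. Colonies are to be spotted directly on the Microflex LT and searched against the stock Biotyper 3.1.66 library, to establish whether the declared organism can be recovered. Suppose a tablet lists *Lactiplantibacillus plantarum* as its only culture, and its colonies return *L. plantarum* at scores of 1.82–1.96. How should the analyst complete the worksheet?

The name attached to these modest scores is *L. plantarum*, which lies outside the *Lacticaseibacillus casei* group.

1. Read the name along with the score. The weak call that needs PCR is *L. zeae* at 1.700–1.999, because some directly spotted *L. rhamnosus* from supplements come back that way. Neither species is involved here.
2. Accept the identification. On this system, supplement calls in that range almost always hold for species other than *L. zeae* and *L. casei*.
3. Enter *L. plantarum* with its scores, and mark the declared organism as recovered, since the call matches the label.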